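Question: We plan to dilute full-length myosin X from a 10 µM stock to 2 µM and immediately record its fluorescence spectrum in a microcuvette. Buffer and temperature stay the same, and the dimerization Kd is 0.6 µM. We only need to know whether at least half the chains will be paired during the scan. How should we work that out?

Best answer: You are measuring just after a change in concentration, and complexes take time to come apart, so a sample can hold more of them than equilibrium predicts. This matters in single-molecule motility. Myosin X taken straight from 10 µM to a few nanomolar gives plenty of runs despite a calculated dimer fraction of about 2%, probably because pairs from the stock persist.

For that lag to mislead you, though, the starting and final fractions would have to lie on opposite sides of your threshold. Yours are 84% and 68%. However slowly the sample passes from one to the other, it stays above half.

Use the ordinary equilibrium calculation. Free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), which is 0.64 µM when total chain concentration C is 2 µM. Report that about two thirds or more of the chains should be paired, and scan whenever convenient.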